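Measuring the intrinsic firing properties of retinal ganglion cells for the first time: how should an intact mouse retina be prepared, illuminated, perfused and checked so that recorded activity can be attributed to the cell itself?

Use a dark-adapted whole mount, block synaptic transmission pharmacologically, and verify the block in each cell.

1. Dark-adapt for at least two hours and dissect in carbogenated Ames under infrared or dim red light. Remove the vitreous and mount ganglion side up.

2. Perfuse at 4 to 6 mL/min and 32 to 34 °C, measured beside the tissue because firing depends on temperature.

3. View under infrared with monitors shielded. Open the inner limiting membrane, record cell-attached, and classify the cell with brief, dim flashes.

4. Add 50 µM L-AP4, 20 µM NBQX, 50 µM D-AP5, 10 µM gabazine, 50 µM TPMPA and 1 µM strychnine for ten minutes. Include 100 µM hexamethonium for nicotinic input.

5. Record whole-cell with potassium gluconate in 4 to 6 MΩ pipettes, and confirm that fast light responses and synaptic events have gone. Balance the bridge, correct the junction potential, and inject 500 ms steps in 20 pA increments from a consistent voltage. Reject cells whose access changes by over 20%.

Melanopsin responses and gap junctions both survive this cocktail. Measure firing in darkness, then finish with a bright 10 second step at 480 nm to reveal melanopsin drive. A sustained hyperpolarization instead may mean that kainate receptors in the OFF pathway are still driving the cell in darkness. This may not occur with NBQX, so check whether the kainate antagonist ACET (1 µM) removes it, and if so add it to your cocktail. Test coupling in a subset with 50 to 100 µM meclofenamic acid, remembering that it also affects potassium channels. If firing runs down after break-in, switch to perforated patch.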